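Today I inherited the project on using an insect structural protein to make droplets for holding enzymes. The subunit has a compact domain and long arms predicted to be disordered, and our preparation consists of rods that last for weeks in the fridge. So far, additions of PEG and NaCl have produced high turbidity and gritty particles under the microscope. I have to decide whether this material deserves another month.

I cannot reject it yet. The rods may bury the arms needed for condensation, leaving PEG to clump whole rods. I will find the least urea that separates the subunits, judged by light scattering, while preserving their cores, judged by circular dichroism. If that window exists, I will add urea before PEG and salt and maintain it afterward. For a 3 M target, both solutions can simply contain 3 M. Then I will look for spheres, and check whether a mutant unable to form rods gives them without urea.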